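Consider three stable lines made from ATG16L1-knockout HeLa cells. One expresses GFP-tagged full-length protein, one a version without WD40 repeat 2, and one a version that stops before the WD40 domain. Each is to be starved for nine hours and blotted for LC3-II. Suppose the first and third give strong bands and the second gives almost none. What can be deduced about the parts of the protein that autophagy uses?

A quick reading would declare repeat 2 essential and the third construct normal, and neither conclusion follows.

A band reports the activity of whatever protein remains. Deletion therefore has two possible effects: it removes a part, and it alters the remainder. WD40 repeats fold together into one ring, so cutting out one leaves an incomplete ring, which may misfold or obstruct FIP200 binding. Removing the domain leaves no such remnant. In these cells, the first operation essentially abolishes canonical lipidation and the second permits it. Since both remove repeat 2, lipidation cannot strictly require that repeat.

A band also represents just one moment, and a slow line has time to catch up. Whole-domain deletion delays induction by hours and brings basal long-lived protein degradation near the knockout level.

The design follows from these two facts. Compare all three lines with parental and knockout cells across 0, 1, 3, 6, 9 and 12 starvation hours, and measure unstimulated turnover by azidohomoalanine pulse-chase. Laboratories disagree on the pattern, so verify yours, including ATG16L1 blots and samples with and without bafilomycin. Expect a lagging third line with low turnover, and then classify it as lipidation-competent but impaired.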